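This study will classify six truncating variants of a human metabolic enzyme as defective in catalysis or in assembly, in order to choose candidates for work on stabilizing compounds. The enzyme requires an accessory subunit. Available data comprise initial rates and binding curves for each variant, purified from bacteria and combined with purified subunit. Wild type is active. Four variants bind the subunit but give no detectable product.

No variant will be classified from the existing rates alone. The accessory subunit may protect an aggregation-prone surface as the enzyme is made. A variant deprived of that protection could retain binding but lose activity, even though wild type recovers on mixing. We could then discard the very variants we want. The deciding measurement will therefore be each variant's activity after co-expression.

1. Wild type and all six variants will be tagged at the N-terminus and co-expressed with the subunit.
2. Complexes will be captured through the tag and gel filtered to remove aggregates. Different stoichiometries will be resolved by ion exchange and checked by light scattering.
3. Both proteins will be quantified on calibrated gels. Assays will use equal enzyme concentrations, with free subunit added until rates plateau.
4. Each enzyme will also be purified alone and assayed identically, with and without saturating subunit.
5. Subunit alone and a co-expressed catalytically dead mutant will define background.
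6. For each route, relative activity will equal the variant's initial rate per enzyme divided by that of wild type from that route. Km and kcat will be determined for active variants.

Variants active by both routes will be classed as catalytically competent in vitro. Those active only after co-expression will be classed as probably defective in assembly or recovery from aggregation, and prioritized. Those inactive by both will be classed as probably defective in catalysis only if they form soluble, unaggregated complexes. Failure to co-purify subunit will be recorded as a suspected binding or folding defect.

The chaperone explanation is inferred from limited evidence. We will test it by following light scattering during slow heating with zero to two equivalents of subunit, which should delay aggregation where an unrelated protein does not. None of these classes establishes how a variant behaves in cells.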